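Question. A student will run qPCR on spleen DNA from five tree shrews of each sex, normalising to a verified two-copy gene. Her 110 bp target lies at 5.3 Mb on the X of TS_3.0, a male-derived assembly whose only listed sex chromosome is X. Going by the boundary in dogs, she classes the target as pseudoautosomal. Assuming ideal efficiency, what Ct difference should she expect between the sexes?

Model answer. Unequal DNA loading is the obvious concern, but the two-copy gene corrects for that. The weaker point is that copy number is being inferred from an address, in a map that omits one of its donor's chromosomes. Fragments of an omitted chromosome can be built into the others, and a boundary borrowed from another species cannot reveal them.

The student would predict equal Ct values, or a one-cycle female lead if her boundary were wrong. However, her target falls in a block, at roughly 4.54–6.14 Mb, that is covered by reads only in males. She should expect no specific product in females and, if the target is single-copy, a male signal about one cycle after the reference. Primers that also recognise a related X copy could blur this. She might easily discard the empty wells as failed reactions.

An assembly with no Y can contain megabases of Y under an X label, so she should classify the locus from female and male read depth around it, with each animal normalised to its autosomes. Female depth under about 30% of male depth marks candidate Y, although a higher value does not exclude it. She should confirm by PCR, looking for a product in all five males and none of the females, with the control gene amplifying in all ten.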